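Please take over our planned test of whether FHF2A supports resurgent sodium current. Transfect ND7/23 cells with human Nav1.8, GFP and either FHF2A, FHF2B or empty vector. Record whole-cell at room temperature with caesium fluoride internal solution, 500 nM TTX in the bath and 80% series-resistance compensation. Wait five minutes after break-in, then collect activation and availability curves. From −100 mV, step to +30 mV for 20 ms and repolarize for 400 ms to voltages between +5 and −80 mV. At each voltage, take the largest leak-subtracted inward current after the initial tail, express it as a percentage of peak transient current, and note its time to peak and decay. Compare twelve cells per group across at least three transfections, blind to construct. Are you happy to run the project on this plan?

Let's start with what the solutions do to these cells. Caesium suppresses potassium currents, while fluoride also binds calcium, disturbs phosphatase and G-protein signalling, and can shift sodium channel gating or alter persistent current. That could affect our absolute amplitudes, but every group receives the same solution and the same five-minute wait, and the activation and availability curves will reveal gating differences. TTX at 500 nM should block nearly all the native sodium current while sparing Nav1.8, which is roughly a hundredfold too insensitive to be half-blocked at that dose.

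The host cells and transfection could contribute too. ND7/23 cells may supply their own channel partners, and GFP adds an expression burden, but the empty-vector group shares both. We are asking whether FHF2A supports the current in this background, so we need not prove that it acts alone. Nav1.8 currents here are usually modest, making 80% compensation reasonable.

The voltage steps deserve the closest look. Depolarization can drive FHF2A-dependent long-term inactivation, reducing the transient current we divide by. Ordinary recovery at −100 mV between sweeps limits that, and a smaller denominator cannot create a new waveform. Human Nav1.8 also inactivates slowly and incompletely, so some channels will still be open after 20 ms at +30 mV. Could their current pass for resurgence? An ordinary tail decays from the outset, and persistent current settles towards a plateau, whereas resurgent current rises after a delay and then falls. We exclude the initial tail and record time to peak and decay over 400 ms at each voltage, so we can distinguish these. FHF2B further shows what binding of the shared core does without the A-type amino terminus.

I am fairly confident that none of these risks would mislead the comparison, and I am happy to run it as planned. A delayed, decaying inward current that is selectively larger with FHF2A would be good evidence that it supports resurgent current under these conditions.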